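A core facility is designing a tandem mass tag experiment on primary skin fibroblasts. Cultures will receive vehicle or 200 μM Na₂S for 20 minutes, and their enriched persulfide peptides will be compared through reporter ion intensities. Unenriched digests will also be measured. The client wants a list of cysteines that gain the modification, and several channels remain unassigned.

Pilot the pulse against vehicle, and give spare channels to a polysulfide control, such as 200 μM Na₂S₄ for 30 minutes. The reason follows from the signal.

Let b be a site's basal persulfidated fraction, d the fraction added by treatment, and L the relative loading. At constant protein abundance, the treated/vehicle ratio is

R = L × (b + d)/b.

Estimate L from the median ratio of non-cysteine peptides in the unenriched digest, giving

R/L = 1 + d/b.

Identification needs only b, so a long list says nothing about d. Sulfide cannot directly modify reduced thiols, and a brief pulse can leave d near zero almost everywhere. However, an assay that recovers only background also gives R/L near one. Separating these cases requires a treatment that raises most sites, which polysulfide supplies. If it alone shifts, sulfide caused no detectable induction. If nothing shifts, troubleshoot.

The algebra cannot predict d. Findings conflict across labs for untested reasons, with sulfide salts raising total persulfidation in some cells over 1 to 24 hours. Check matched fibroblasts by tag-switch gel too.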